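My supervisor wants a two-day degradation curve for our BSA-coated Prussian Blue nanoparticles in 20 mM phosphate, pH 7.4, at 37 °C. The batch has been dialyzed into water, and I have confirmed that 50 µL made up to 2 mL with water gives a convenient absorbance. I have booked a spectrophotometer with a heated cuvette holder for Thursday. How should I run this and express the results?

People usually call the water dilution 100%, which overstates degradation. At pH 7.4, intact particles lose roughly 20% of their peak absorbance within seconds as the band reversibly moves to shorter wavelengths.

Instead, blank on 1.95 mL of prewarmed phosphate, mix in 50 µL of stock, and read at 685 nm straight away. Plot 100 × A(t)/A(first reading) for each cuvette, keeping the pH steady. True decay may be quicker at 37 °C, so take several readings in the opening minutes and, if they fall fast, extrapolate to the moment of mixing for your reference.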